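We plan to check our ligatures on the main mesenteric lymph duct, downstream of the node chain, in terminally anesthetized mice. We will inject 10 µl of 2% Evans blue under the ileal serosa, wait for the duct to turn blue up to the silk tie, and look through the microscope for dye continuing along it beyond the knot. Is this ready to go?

Lasting effects of the dye need not concern you, since the mice will not wake.

A more relevant question is whether your label stays near its source. Any label that strays can enter neighbouring channels and make one site appear to feed them all. Evans blue at 2% does this in mouse intestine, as does Chicago blue. That is why assigning a segment to its node takes Chinese calligraphy ink, which stays local and drains in seconds, unlike India ink or graphite, which merely stay local.

Your tie, however, lies beyond the nodes, where the routes have merged. The dye may well spread and pass through extra nodes, but it meets the same knot whichever way it comes. Go ahead with Evans blue as written, and judge each ligature once the duct behind it has filled.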